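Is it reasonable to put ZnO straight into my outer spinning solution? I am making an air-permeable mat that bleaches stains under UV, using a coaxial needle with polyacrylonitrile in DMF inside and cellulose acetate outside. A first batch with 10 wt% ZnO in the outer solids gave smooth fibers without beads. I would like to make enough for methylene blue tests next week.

Yes, go ahead. Particles in the outer solution are a concern when a temporary shell surrounds liquid silicone that has yet to crosslink. Those fibers can merge into an airtight film when the shell is washed off, so they are cured and washed before receiving ZnO. Your core is polyacrylonitrile, which becomes solid as its solvent leaves. It has no cure for the particles to disturb, so you have no such reason to add them separately. Keep your recipe, measure airflow as usual, and run the dye test beside an equally illuminated ZnO-free mat.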